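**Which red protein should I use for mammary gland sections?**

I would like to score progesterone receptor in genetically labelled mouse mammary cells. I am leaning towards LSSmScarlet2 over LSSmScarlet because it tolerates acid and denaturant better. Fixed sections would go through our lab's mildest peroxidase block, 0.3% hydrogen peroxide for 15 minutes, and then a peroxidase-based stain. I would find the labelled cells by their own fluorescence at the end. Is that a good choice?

**Accepted answer:** That extra toughness will not settle it. When purified and dissolved in buffer, both proteins go dark under exactly the block you describe, as does LSSmScarlet3. What happens inside a fixed section is less clear, but if yours behaves similarly, you will overlook labelled cells, beginning with the weakest.

Whichever you choose, spend two spare sections on a test. Record a field in each, leave one in peroxide and one in plain buffer for 15 minutes, and wash. Return to those fields with the same illumination and exposure. After subtracting background, work out what fraction of each cell's brightness remains, and tally the cells you can still see.

If the sections perform alike, carry one through the full stain to confirm, and use your block. If peroxide leaves less, your first experiment should be to skip it and detect the receptor with a secondary antibody bearing a far-red dye. You will give up enzymatic amplification. If you cannot manage without the blocked peroxidase stain, save the reporter images first and overlay the receptor images later.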